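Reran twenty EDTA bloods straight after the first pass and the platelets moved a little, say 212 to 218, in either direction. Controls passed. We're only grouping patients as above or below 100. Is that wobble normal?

Yes, that's normal. A move from 212 to 218 is under 3%, and analysers typically repeat platelet counts with a coefficient of variation of about 2 to 4% at that level. With changes in both directions and passing controls, there's nothing to fix.

It can only affect your grouping when a count is close to 100, so I'd carry on with three simple rules:

1. Use the first valid result for each patient, and decide now which group gets a count of exactly 100.
2. If borderline cases matter to your analysis, run anything from about 90 to 110 twice and use the mean, applying that rule to everyone.
3. Check a film for any clump flag or unexpectedly low count, since EDTA clumping can put someone falsely below 100 and still repeat consistently. If you see clumps, recollect in citrate and multiply the count by 1.1 for the dilution.

Keep the twenty pairs, as they give you a repeatability figure for your methods. Square each difference, add them up, divide by 40 and take the square root to get the standard deviation.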